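## Oxidized does not mean sugar-free

In lectin-binding assays, periodate-treated glycoprotein often serves as a sugar-free negative control, and binding that persists or rises is read as glycan-independent or an artifact. That inference is unsafe. Periodate can increase binding of one lectin while reducing binding of another.

On some plate-bound mollusk hemocyanins, periodate raises macrophage galactose-type lectin (MGL) binding from low to substantial, whereas PNGase F leaves it similar to native. Both treatments reduce mannose receptor and TLR4 binding.

## Compare treatments side by side

Test native, oxidized and PNGase F-treated protein against each receptor. This reveals periodate-specific effects whatever their cause, although neither treatment provides a sugar-free control.

If denaturation aggregates your protein, digest under dissociating conditions, which preserves hemocyanin solubility but leaves more glycan. As a starting point, dialyze 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6. Heat at 60 or 100 °C for 15 minutes, cool, and digest with 2 μl PNGase F for 24 hours at 37 °C. This disrupts hemocyanin quaternary structure, so include a dissociated, undigested control. In hemocyanins, dissociation alone does not change receptor binding.

Dialyze treated samples into PBS or Tris buffer containing 5 mM each of magnesium and calcium chloride, pH 7.2, and coat all forms at equal concentration overnight at 4 °C. Probe for two hours at room temperature with 1 μg/ml receptor-Fc in TBS containing 10 mM calcium chloride, then wash and detect with enzyme-conjugated anti-IgG.

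## Why binding might rise

Periodate cleaves vicinal diols into amine-reactive aldehydes and spares residues lacking such diols. MGL binds terminal galactose or GalNAc in a calcium-dependent manner, so one possible explanation is that damage to outer sugars exposes surviving inner galactose. Alternatively, aldehydes or crosslinks could increase coating, ligand clustering or MGL capture.

To interpret a gain, repeat the assay on native and oxidized protein with galactose or GalNAc, mannose, or EDTA: inhibition by all but mannose supports sugar recognition, without proving unmasking. If the gain persists, try reducing residual aldehydes first and retest.

## Where this applies

The gain occurs with keyhole limpet (KLH) and Fissurella (FLH) hemocyanins in MGL-Fc ELISA under one periodate protocol. Concholepas hemocyanin (CCH) contains galactose yet does not bind MGL before or after treatment, so containing galactose is not sufficient. Other doses, glycoproteins, galactose-binding lectins, and solution or cell assays are untested, so assume neither loss nor gain there.

By default, treat oxidized protein as a chemically modified ligand, and run it beside native and PNGase F-treated protein for every receptor.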